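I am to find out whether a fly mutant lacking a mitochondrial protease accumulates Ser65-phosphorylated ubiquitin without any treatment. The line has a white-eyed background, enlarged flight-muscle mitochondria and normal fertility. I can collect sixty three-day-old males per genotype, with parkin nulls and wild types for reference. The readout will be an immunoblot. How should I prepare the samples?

The organelles differ physically between the groups I'm comparing. Any step that keeps one portion and rejects another could therefore take more target from one group. Soil scientists meet this when rinsing salt from separated minerals: carbon leaves too, in amounts that vary among soils, and the comparison shifts.

For me, the tempting cleanup is mitochondrial isolation. In parkin nulls it largely misses the accumulated mark, probably because the swollen, broken mitochondria carrying it end up in discarded fractions. I don't know that the protease mutant behaves likewise, but if it does, I could call it negative while also flattening my positive reference. Good ATP5A recovery wouldn't reassure me, since the marked organelles in parkin nulls are depleted of it.

So every genotype gets whole-animal detergent lysis. I'll put fifteen flies into 180 µL of cold RIPA with protease and phosphatase inhibitors, bead-beat for three ten-second bursts, and rest them on ice for ten minutes. After two clearing spins at 21,000 × g, I'll load 30 µg and normalise to total protein. Before using fractions for anything, I'll blot every pellet and supernatant against total lysate, genotype by genotype.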